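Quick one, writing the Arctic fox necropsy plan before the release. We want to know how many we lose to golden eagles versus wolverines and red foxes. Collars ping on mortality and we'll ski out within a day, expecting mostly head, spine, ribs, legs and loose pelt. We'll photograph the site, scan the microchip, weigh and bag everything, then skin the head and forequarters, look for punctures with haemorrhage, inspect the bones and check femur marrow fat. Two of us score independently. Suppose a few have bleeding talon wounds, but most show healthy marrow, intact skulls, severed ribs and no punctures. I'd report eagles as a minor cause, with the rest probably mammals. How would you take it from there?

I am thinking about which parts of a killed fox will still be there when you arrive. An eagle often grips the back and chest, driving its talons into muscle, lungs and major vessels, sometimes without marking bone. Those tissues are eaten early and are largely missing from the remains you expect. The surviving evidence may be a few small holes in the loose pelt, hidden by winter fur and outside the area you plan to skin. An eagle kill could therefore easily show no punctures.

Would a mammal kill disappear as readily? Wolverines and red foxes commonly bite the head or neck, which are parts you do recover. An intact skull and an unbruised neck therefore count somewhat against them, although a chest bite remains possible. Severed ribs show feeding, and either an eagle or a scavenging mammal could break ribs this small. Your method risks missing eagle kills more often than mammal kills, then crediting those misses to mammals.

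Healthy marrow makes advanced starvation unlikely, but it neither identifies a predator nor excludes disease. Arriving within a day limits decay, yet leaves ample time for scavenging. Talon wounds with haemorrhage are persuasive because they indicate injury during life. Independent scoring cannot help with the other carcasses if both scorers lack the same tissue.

Is there any evidence of an attack that does not depend on wounded tissue surviving? More skinning helps only where the punctured pelt remains, and reasoning takes me no further. It has been found experimentally that an eagle-killed fox can retain feathers inside its mouth, presumably from biting its attacker, even when no punctures remain. This rests on few cases, and absence proves nothing, but looking takes a minute.

I would not report eagles as minor, and would make two changes. First, open every mouth before handling the carcass, photograph any feathers around the teeth, tongue or throat, and collect them separately for identification, since they could come from prey or ravens. Second, record eagle feathers in the mouth as probable eagle predation when nothing indicates another killer, alongside the cases confirmed by bleeding talon wounds. Carcasses with only feeding signs stay undetermined, and totals should appear with and without probable cases.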